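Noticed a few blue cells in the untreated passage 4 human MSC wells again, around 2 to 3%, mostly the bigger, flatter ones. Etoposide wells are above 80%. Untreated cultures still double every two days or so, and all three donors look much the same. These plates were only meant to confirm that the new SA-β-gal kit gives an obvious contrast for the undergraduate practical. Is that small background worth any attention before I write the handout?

No, 2 to 3% is normal for passage 4 human MSCs. Primary cultures nearly always contain a few senescent cells, typically those big, flat ones. With healthy doubling, three similar donors and over 80% after etoposide, the kit has given you the contrast you need.

For the handout, you could write: "Expect a few blue cells in untreated wells, usually under 5%, because some cells become senescent during normal culture. Most etoposide-treated cells should stain blue." Counting about 200 cells per condition will show this nicely.

For the class, use a similar passage and the same staining time, keep the wells subconfluent, and develop the stain at 37°C without added CO2, which would lower the pH and raise the background.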